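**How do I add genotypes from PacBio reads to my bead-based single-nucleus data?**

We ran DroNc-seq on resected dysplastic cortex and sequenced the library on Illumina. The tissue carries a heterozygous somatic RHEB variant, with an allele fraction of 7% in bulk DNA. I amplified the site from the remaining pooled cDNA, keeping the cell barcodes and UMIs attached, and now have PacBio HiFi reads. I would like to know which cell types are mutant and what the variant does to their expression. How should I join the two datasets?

**Best answer**

Check each long-read molecule against the Illumina data, using its UMI as well as its barcode. A valid barcode and a good consensus can still give far too many mutant nuclei. PCR chimeras and tag errors are a plausible, untested explanation, and even HiFi will read a chimera faithfully. Short reads give separate evidence that the molecule existed.

1. List the barcode and UMI pairs that Illumina assigns to RHEB in your retained nuclei.
2. Make two sets of long reads covering the variant. The strict set must match a listed pair, while the permissive set needs only the barcode. Strict matching loses real molecules that Illumina missed.
3. In each set, build quality-weighted UMI consensuses and combine them per nucleus, preferably with a Bayesian genotyper. Most nuclei may remain uncalled. Some reference-only nuclei will be mutant, since n molecules miss a balanced allele with probability 0.5^n.
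4. Compare each mutant fraction with 2 × VAF × mean(1 − 0.5^n), where VAF is the bulk allele fraction. You should see roughly 7–14% of genotyped nuclei. Sampling and capture differences shift this, but a severalfold excess suggests artifacts.
5. Inspect lineages expected to be negative, such as endothelium. If you find a large overall excess, or calls in independently verified negative cells, raise read and UMI support thresholds and recheck. Labs disagree about microglia in cortical dysplasia, so test DNA, ideally from single nuclei, before removing mutant microglia that pass strict calling.
6. Identify carrier cell types from strict calls alone, leaving sparsely genotyped types unresolved.
7. Within those types, compare mutant and reference-only expression using permissive calls for power. Check that strict calls give the same directions, and confirm key findings by joint DNA and RNA profiling if possible.

There are no established universal thresholds, and the strict error rate is unknown. That set may look cleaner partly because it holds fewer calls.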